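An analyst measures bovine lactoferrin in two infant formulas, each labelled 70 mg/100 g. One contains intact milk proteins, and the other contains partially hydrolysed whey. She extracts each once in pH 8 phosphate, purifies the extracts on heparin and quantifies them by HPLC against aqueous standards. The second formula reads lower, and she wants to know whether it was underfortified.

**1. Why does the partially hydrolysed whey matter?**

Although plain phosphate often extracts dairy products well, recovery from this kind of formula can be nearly complete or only about half, depending on the laboratory. The cause is untested. Aqueous standards cannot distinguish such losses from underfortification.

**2. What should she do first?**

She should spike each formula near 70 mg/100 g and extract spiked and unspiked portions twice in warm 0.2 M phosphate at pH 8. Recovery is the measured increase divided by the addition, expressed as a percentage. About 90% or better supports keeping that procedure.

**3. What should she change if recovery is poor?**

She should combine 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 in pH 6.0 phosphate, and consider two or three extractions because the content is below 100 mg/100 g. Binding survives the urea, the additives reinforce one another, and higher pH weakens their performance. This advice comes from one laboratory, so she must confirm recovery again before judging the label.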